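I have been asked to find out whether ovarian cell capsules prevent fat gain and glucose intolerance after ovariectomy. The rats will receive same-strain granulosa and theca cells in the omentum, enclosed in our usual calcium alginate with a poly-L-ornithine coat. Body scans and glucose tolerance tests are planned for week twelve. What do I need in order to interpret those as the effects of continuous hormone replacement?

I should assay estradiol and progesterone weekly through day 90, include empty-capsule and intact controls, and check explants for mineral. Some capsules like ours lose estradiol output from around day 40–60 while body composition still benefits, so lean rats won't prove steady exposure. My glucose tests could land during that decline.

Since labs differ on this, our own curve decides. If estradiol alone slides for weeks, I'll test strontium gelling, which prevents the slide in affected coated omental capsules, against calcium before blaming the cells. If it holds, I'll keep our recipe.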